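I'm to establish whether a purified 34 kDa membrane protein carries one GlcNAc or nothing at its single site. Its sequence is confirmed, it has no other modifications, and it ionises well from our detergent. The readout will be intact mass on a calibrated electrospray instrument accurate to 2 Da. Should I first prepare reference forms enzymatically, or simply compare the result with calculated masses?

Detergent suppression would be most people's concern, but this protein gives a good signal. I'm more interested in whether arithmetic can predict how two very similar molecules will read. It can fail when the readout also depends on properties other than mass. That is probably why the GlcNAc left by Endo H can hold a protein like mine visibly above its PNGase F product on a blot, and why I'd need both digests to learn what a gel resolves.

Here, though, I'll be measuring mass-to-charge ratios, and deconvolution gives the mass whatever the protein's shape. The candidates are 203 Da apart, about a hundred times the instrument's error. Reference digests would add nothing to that decision. I'll calculate the sequence mass, add 203 Da for the alternative, and see which one the spectrum matches.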